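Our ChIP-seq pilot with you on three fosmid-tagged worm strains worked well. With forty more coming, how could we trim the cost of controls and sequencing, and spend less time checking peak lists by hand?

I'd save most by sharing mock IPs, multiplexing heavily and automating QC, while keeping two biological replicates per strain.

- Run duplicate untagged mock IPs per developmental stage and antibody lot, and share them across strains.
- Sequence one input per strain, pooled from its replicates. Don't share inputs between strains, because each fosmid adds extra copies of a different region and can create false peaks. If you must share, mask the fosmid intervals of all strains involved and the marker gene.
- Aim for about 10 million usable reads per library for transcription factors, using short reads. Downsample the pilot to see whether 5 million would do. Broad chromatin factors need more.
- Check tag expression first, then sequence the uniquely dual-indexed pool shallowly to catch failures before paying for depth.
- Use one pipeline, such as ENCODE's, to report duplication, fraction of reads in peaks and replicate agreement by IDR. Set thresholds from the pilot and inspect only the outliers.
- Automatically remove blacklisted regions, and flag peaks shared by most unrelated factors, which are usually HOT regions. Also set aside and list all peaks in each strain's full fosmid interval, since false ones can survive matched input, mock IP and IDR. Restore one only with independent support, such as a distinct summit with a strong match to the motif from the other peaks.

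Work in batches of eight to ten strains, each with an aliquot of one pilot strain's chromatin, so you can tell a bad batch from a bad strain.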